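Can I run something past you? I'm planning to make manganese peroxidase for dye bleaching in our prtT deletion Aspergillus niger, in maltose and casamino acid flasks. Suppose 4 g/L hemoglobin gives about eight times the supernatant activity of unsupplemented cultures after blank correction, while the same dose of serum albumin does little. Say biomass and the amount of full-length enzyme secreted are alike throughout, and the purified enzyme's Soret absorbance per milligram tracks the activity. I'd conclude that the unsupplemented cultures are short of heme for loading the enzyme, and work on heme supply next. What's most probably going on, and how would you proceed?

The natural reading is heme limitation. Manganese peroxidase needs one heme per molecule, and an overexpressing fungus could easily make protein faster than cofactor.

Suppose heme isn't the limit. What else could hemoglobin be doing? It could feed the culture or act as a decoy for proteases. But albumin does little, biomass is unchanged, and the prtT deletion already removes much of the secreted protease activity. Equal amounts of full-length enzyme also argue against better expression or less degradation.

Could hemoglobin itself be giving the signal? It does have peroxidase activity, and a blank may not mimic hemoglobin that has sat in a culture for days. Yet the purified enzyme's Soret absorbance per milligram tracks the activity. That places the difference in the enzyme. Loosely stuck heme could add absorbance, but I wouldn't expect it to give matching manganese peroxidase activity.

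Could the enzyme be loaded normally and then lose its heme? Peroxide damage or loss of structural calcium might inactivate it. But hemoglobin would have to prevent most of that while albumin did almost nothing. I can't exclude this, though simple heme donation explains the pattern with fewer assumptions.

Might hemoglobin just be supplying iron? That is possible, since 4 g/L carries about a quarter of a millimole per litre. Even then, the enzyme would be short of heme. It would only change which remedy is cheapest. These results also leave open whether loading happens inside the cell or after secretion, and your conclusion doesn't depend on that.

So if the results come out as you describe, I think you're very probably right. The unsupplemented cultures secrete mostly heme-free enzyme, and hemoglobin raises the loaded fraction. I'd go ahead with heme supply. Start with a hemin titration beside an iron salt at matched iron, reading activity per milligram of enzyme. If iron alone works, adjust the medium. If only hemin does, optimise heme feeding.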